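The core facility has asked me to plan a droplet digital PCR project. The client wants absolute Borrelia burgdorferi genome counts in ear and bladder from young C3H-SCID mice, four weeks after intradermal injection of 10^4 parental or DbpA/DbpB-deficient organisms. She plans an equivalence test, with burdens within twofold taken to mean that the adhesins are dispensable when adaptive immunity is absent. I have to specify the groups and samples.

Precise counting won't protect this conclusion. If the mutant really reaches parental numbers at her dose, the droplets will faithfully report equivalence, and she will still have missed its defect. In SCID mice this mutant can be level with the parent after about 10^4 organisms and behind after about 10^3. I have only anecdotal grounds for that dose pattern, but I do know that DbpA capable of binding improves colonization in this host.

So my effort belongs in the inoculum before the assay. I'll specify a small SCID pilot crossing the two strains with 10^4 and 10^3 organisms. On day 28 we'll count spirochete genomes per mouse genome in both tissues. A dose passes if the parent infects consistently and the mutant comes out clearly lower.

If both pass, she keeps 10^4. If only 10^3 passes, she uses that and drops the claim of dispensability. If neither passes, we try nearer the parent's infectious threshold. I'll quote for the pilot first and schedule the main run afterward.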